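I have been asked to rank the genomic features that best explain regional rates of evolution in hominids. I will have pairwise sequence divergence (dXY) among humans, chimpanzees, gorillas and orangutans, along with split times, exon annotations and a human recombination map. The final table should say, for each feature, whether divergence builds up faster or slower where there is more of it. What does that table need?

Recombination may need two entries. On at least one great ape chromosome, its covariance with dXY is positive and rises with split time overall, yet is negative and falls in the middle half. The ends recombine more and diverge faster, hiding the interior pattern. A single entry could give the wrong direction for half the chromosome. Labs disagree on this result, so I need to test it on my alignments.

I'll calculate each pair's covariance across 1 Mb windows, once for the entire chromosome and once without its outer quarters, then fit each set against split time. Pairs share windows and branches, so my slope intervals must come from resampling genomic blocks, with identical draws for every pair. I'll also try the central 60%. I can write "reversal" only where the interior interval stays below zero and the overall interval lies above it. Any interval covering zero is inconclusive.

Exon density gets the same treatment, although on that ape chromosome its covariance declines either way. My table will have two slope columns per feature, for every chromosome.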